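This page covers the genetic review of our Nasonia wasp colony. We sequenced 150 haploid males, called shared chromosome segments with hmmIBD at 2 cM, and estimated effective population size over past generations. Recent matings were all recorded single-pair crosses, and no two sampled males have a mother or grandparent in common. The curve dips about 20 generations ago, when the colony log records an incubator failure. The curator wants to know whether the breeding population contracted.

1. Read the pedigree first, because it decides whether extra filtering is needed. Immediate relatives share segments with ancestors less than 1.5 generations old, and these can produce a misleading IBDNe dip around generation 20. Our males have separate mothers and grandparents, so that cause is absent.

2. Analyze all 150 males as usual. Pruning would discard useful sharing and could inflate the most recent estimates.

3. Retain the 2 cM minimum, since shorter segments carry much of the information about older generations.

4. Run the routine benchmark for a new species. Simulate a smooth history with our sample size, recombination rate and marker density, and confirm that the pipeline recovers it. Results vary between labs, so check this locally.

5. Plot the estimate with its confidence intervals and mark the incubator failure. The log provides evidence independent of the genomes.

6. If the benchmark passes, tell the curator that the curve supports a contraction around that time. Give a range of generations, because segment lengths date events only approximately.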